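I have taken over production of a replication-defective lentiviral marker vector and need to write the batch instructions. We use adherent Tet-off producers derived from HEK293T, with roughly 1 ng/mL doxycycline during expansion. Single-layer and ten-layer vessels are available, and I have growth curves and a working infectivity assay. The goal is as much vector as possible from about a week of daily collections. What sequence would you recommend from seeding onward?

Start production by replacing the growth medium with doxycycline-free medium, and write "Do not rinse" into that step. People will otherwise add a wash to clear the drug. Washing tends to cost yield over the week and make batches less alike, most likely because these cells grip the surface weakly and a damaged layer supports fewer harvests.

The replacement itself clears enough. The concentration left equals the original concentration × leftover volume / (leftover volume + added volume). With 25 mL left over and 1,225 mL added, your 1 ng/mL drops to 0.02 ng/mL, apart from what the cells retain. Every later feed reduces it again.

Use this sequence:

1. Plate about 20,000 cells/cm² and culture for 96 hours with doxycycline. Poly-L-lysine coating is unnecessary.
2. Drain carefully, and pass neither buffer nor medium over the cells as a wash.
3. Straight away, run in warm, drug-free complete medium slowly, at 0.16–0.24 mL/cm². A ten-layer vessel takes about 1,000–1,500 mL.
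4. Level the liquid between layers and incubate.
5. Replace the medium at 24 hours, throwing away what you remove.
6. Take the first harvest at 48 hours and refeed. Repeat daily until the layer is coming away substantially.
7. Record volume, infectious titer and detached cells for every harvest.

To score a batch, multiply each titer by its volume, add the products, and divide by growth area. Select your fill volume on that score across replicate vessels, since neither a high early titer nor a large harvest volume guarantees more vector. Verify it in ten layers, where you should budget for about a quarter less per area.

The supporting evidence is modest, so I cannot promise a particular gain. Test washed against unwashed vessels if this approach is new to your line, your doxycycline dose rises greatly, only early harvests matter, or an intact layer is slow to induce.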